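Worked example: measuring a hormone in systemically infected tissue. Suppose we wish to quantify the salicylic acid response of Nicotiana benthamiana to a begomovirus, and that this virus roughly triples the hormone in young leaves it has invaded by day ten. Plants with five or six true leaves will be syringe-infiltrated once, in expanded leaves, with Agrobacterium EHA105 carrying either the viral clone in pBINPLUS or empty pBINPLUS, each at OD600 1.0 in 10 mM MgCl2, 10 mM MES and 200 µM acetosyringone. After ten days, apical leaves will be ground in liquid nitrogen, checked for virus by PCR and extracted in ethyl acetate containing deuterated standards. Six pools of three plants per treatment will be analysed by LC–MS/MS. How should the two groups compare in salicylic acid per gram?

Imagine that we found little difference between the groups, although PCR was positive only in the virus plants and the deuterated standards were recovered well. Where could we have gone wrong?

Working back, we first reach the extraction. Ethyl acetate recovers free salicylic acid, and without hydrolysis we will not count its glucoside. If the increase were mostly in conjugates, we would miss it despite good standards. But our premise is that the hormone itself triples, and the free acid is what we measure. The standard corrects for extraction losses and ion suppression, so we need only report the result as free salicylic acid.

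Further back, we reach the infiltration. Agrobacterium and wounding can provoke defence responses, and the empty-vector group cannot reveal a rise that both groups share. Could that compress our ratio? If the effects were additive, the bacteria would have to add a whole baseline's worth of hormone to turn three-to-one into four-to-two. That would be a reasonable worry in the infiltrated patch. Here we sample uninfiltrated apical leaves ten days after a single treatment, and the bacteria stay largely where we put them, so any remaining effect should be small. Strain, density, buffer and vector backbone are also matched.

We should therefore expect the virus-positive apical leaves to contain roughly three times as much salicylic acid per gram as the empty-vector leaves, with some scatter among the six pools, and we can reasonably attribute that difference to the infection.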